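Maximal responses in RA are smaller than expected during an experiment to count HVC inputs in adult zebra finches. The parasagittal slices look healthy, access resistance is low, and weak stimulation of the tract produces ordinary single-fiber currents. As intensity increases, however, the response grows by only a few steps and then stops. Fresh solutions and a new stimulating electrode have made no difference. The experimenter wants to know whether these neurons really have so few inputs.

**Likely cause:** Part of the pathway was cut away. Although HVC and RA sit similarly far from the midline, their axons can pass out of a straight parasagittal section. Survivors give normal individual responses, but their sum is small, and stronger shocks cannot reconnect the rest.

**Remedy:** Bisect the next brain at the midline. Glue the cut surface onto a slope of about 26°, with the dorsal side at the low end, and make 300 µm slices. Select the one showing the widest RA and the most entering fibers, then stimulate about 1 mm dorsal to the nucleus.

**Confirmation:** The benefit of this angle has not been well quantified, so slice the other hemisphere flat in a few birds. Compare currents that no longer grow when the stimulus is tripled. A higher ceiling with the same single-fiber amplitude means more connections survived. If nothing improves, make sure the tilt is not reversed, then vary it a little.

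**Afterward:** Use one geometry throughout, and regard even the improved counts as lower bounds. For LMAN inputs, use coronal slices instead.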